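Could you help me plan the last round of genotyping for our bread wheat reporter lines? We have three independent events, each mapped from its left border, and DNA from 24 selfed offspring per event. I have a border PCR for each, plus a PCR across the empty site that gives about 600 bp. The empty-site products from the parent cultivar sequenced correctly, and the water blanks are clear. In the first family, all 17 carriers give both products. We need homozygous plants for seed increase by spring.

Most people would score two bands as hemizygous and sow more seed. That could waste the homozygotes you already have. When both target alleles carry a long insert, the empty-site primers lose their best template and may amplify a same-sized homeolog. The parent cultivar hides this because its intact target wins the competition, and water contains no homeolog to amplify.

I would work in this order.

1. Align each site with its counterparts in the other subgenomes and any paralogs. Check that the primers end on distinguishing bases at their 3' ends and enclose further diagnostic differences.

2. Attempt the right junction as well as the left for all three events, recording failures.

3. Count carriers in each family. Disomic inheritance should make a third of them homozygous. The probability of none among n is (2/3)^n, about 0.1% for your 17.

4. Most importantly, sequence the empty-site product from the two-band plants themselves. Compare it with every homeolog and the wheat portion of the border product. A target match supports hemizygosity. Consistent mismatches at diagnostic positions mark a probable homozygote.

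5. Where reads are off target, design primers with more 3' mismatches to the homeologs, moving outward if needed. The band should disappear from suspected homozygotes and persist in hemizygous siblings. Save one homozygote as the negative control. Once it stays blank under your conditions, you can stop sequencing.

6. Where reads are on target and homozygotes are still missing, favor another event and do not assume Mendelian ratios. A failed junction adds to the suspicion. A lethal deletion or rearrangement is plausible, although these tests would not prove it.

7. Before the seed increase, run the border PCR on about 16 unselected selfed offspring of each chosen plant. A homozygote gives only positives, whereas a normal hemizygote gives at least one negative 99% of the time. Marker resistance cannot replace this if a second insertion might be present.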